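A biochemist who weighs out arginine-rich calf thymus histone naturally assumes that the powder is histone H3, as tradition says. Yet related DNA-packing proteins purify with it and can make up most of the weight. The H3 dose is then overstated, and H3 gets credit for effects that its companions may cause.

Any bulk figure named after one ingredient invites this error, especially when a purification step makes the name feel earned.

Exercise.

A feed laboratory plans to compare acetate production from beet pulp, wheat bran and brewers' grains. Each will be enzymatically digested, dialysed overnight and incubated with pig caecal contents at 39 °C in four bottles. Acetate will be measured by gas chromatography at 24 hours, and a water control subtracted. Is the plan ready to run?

Solution. Not yet. The final acetate corresponds to the weighed powder, newly made acetate to H3, and acetate supplied by the feed to the other histones. Dialysis is the reassuring purification. Food digests prepared for human stool cultures can retain acids despite it, so these feeds are reasonably suspect. The water control would miss such acid, and an acid-rich feed could wrongly be declared the most fermentable.

The histone problem can be avoided by buying pure protein. Here the mixture is the very thing under test, so its contribution must be measured. Sample every bottle, including controls, immediately after inoculation, then centrifuge and freeze the supernatants. If the feeds start above the control, carryover is indicated, and an assay of uninoculated digest should account for the gap. Calculate final minus initial acetate for each bottle, and compare the feeds after subtracting the control's change.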